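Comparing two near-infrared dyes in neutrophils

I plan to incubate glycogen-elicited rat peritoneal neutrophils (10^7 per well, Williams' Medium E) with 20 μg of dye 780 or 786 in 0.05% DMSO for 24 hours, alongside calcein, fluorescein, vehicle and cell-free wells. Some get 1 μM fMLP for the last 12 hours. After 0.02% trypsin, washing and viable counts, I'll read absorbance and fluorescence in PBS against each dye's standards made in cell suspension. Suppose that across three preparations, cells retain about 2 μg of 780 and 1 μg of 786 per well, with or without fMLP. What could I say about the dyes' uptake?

Absorbance and fluorescence report dye that remains with the washed suspension, whether inside cells, in their membranes or in particles that pellet alongside them. Hydrophobic near-infrared dyes can aggregate or coat plastic, so some signal could appear without any uptake. However, carryover would need to approach 1 μg per well to explain the difference, and that should be evident in identically processed cell-free wells. Trypsin and washing also reduce loosely attached dye, though they do not remove dye dissolved in membranes.

The dyes may also differ in brightness or quench when concentrated. Separate standards in cell suspension account for intrinsic brightness, scattering and much of the effect of binding. They may not fully reproduce quenching after prolonged loading, but absorbance is less vulnerable to this, so agreement between the two readings would make a twofold optical artefact unlikely. Neutrophils themselves contribute little fluorescence at these wavelengths.

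Cell condition matters mainly to the fMLP comparison. Accumulated dye could alter responsiveness, and neutrophils lose function and undergo apoptosis over a day in culture anyway. Viable counts against vehicle would expose the large difference in survival needed to explain a twofold gap through cell loss. Altered responsiveness would not invalidate the amount retained, although unchanged retention cannot show that the cells responded normally, or at all.

With low cell-free signals and comparable counts, the supported conclusion is that both dyes label these preparations and that about twice as much 780 is retained by mass. That is roughly 10% versus 5% of the dose, or 0.2 versus 0.1 pg per plated cell. Adding fMLP for the final 12 hours makes no detectable difference. These figures describe net cell-associated dye at 24 hours and favour 780 for loading, without establishing uptake rate, active transport or preserved neutrophil function.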